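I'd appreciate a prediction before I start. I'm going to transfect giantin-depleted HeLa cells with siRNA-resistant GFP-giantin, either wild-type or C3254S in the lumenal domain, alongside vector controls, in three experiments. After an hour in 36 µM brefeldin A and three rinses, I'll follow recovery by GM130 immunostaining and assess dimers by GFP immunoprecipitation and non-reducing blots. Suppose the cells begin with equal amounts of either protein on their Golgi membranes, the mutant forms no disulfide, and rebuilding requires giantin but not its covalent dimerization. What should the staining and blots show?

Let's start with what each readout sees. GM130 staining reports where cis-Golgi matrix material sits, independently of our GFP tag. In brefeldin A it persists in scattered puncta, so recovery means those puncta gathering into a compact, connected perinuclear structure. If neither construct worked, both would resemble the depleted vector control and stay fragmented after washout.

Could the substitution misdirect giantin and mimic a need for dimerization? A change near the membrane anchor might do so in principle, but we are starting with equal amounts on Golgi membranes, which removes that explanation. Could leftover endogenous giantin give a false rescue? It would have to be sufficient for rebuilding, in which case the vector cells would recover too, so we would see it.

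The blot responds to whether two chains stay joined in SDS without reductant. Noncovalent partners come apart, so a mutant that pairs perfectly well through its coiled coils will still run as a monomer. Oxidation after lysis could create extra disulfides, but N-ethylmaleimide in the lysis buffer guards against that. These proteins are huge, so we need a low-percentage gel, with the wild-type lane confirming that dimers enter and transfer.

We should therefore see GM130 disperse in all groups during treatment, then return to a compact perinuclear Golgi in GFP-positive cells with either wild-type or C3254S giantin, to a similar extent and probably at a similar pace. Vector cells should remain fragmented. On non-reducing blots, wild-type should give a dimer of roughly 800 kDa, probably with some monomer near 400 kDa, and reduction should collapse it to monomer. C3254S should give only the monomer, while vector gives no giantin-sized GFP band. Rescue without the upper band would show that the disulfide is dispensable, while leaving open whether noncovalent dimerization is needed.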